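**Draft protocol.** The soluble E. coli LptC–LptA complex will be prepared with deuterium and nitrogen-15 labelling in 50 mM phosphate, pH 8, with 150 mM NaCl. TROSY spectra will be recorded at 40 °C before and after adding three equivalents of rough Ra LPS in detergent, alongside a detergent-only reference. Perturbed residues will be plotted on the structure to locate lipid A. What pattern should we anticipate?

**Comments.** Broad lines are the usual concern with a complex this large, but deuteration and TROSY already address them.

The weaker point is that the ligand has been pared down towards the part that is recognised. A portion that never contacts the protein may still be what keeps a molecule dispersed in water. Without it, the accessible concentration can fall far below the calculated one, and few sites fill.

Ra LPS lacks just such a portion, the O-antigen. You may well see no pattern at all, and wrongly infer that the complex cannot bind lipid A. Detergent is no guarantee, since rough LPS can fail with these proteins even in its presence. That failure is sparsely documented, and the chemotypes affected are unspecified, but smooth LPS is the better starting ligand because it disperses more readily and can give mappable shifts. Please revise as follows.

1. Use smooth LPS purified of protein, nucleic acid and capsular polysaccharide, in your buffer without detergent.
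2. Begin at about 0.1 mg/mL, checking intensities against the LPS-free spectrum at every point. In other proteins, whole domains can fade at 0.2–0.5 mg/mL, probably through micelle binding.
3. If the signals persist, proceed to about 0.8 mg/mL. Expect small shifts that do not saturate.
4. Flag combined shifts above twice their standard deviation, possibly only 0.02 ppm, and look for clusters across the whole complex.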